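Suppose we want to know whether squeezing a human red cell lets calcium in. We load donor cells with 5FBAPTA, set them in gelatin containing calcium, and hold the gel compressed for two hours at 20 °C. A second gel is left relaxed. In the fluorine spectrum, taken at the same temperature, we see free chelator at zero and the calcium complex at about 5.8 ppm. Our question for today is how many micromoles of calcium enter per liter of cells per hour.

Wash the cells, lyse them, record at 37 degrees, and count the broad peak near 7.3 ppm as calcium-bound. That is the part to remember.

Why go to the trouble? Some of the chelator that has caught calcium seems to cling to protein, most likely hemoglobin. At 20 degrees its peak is so wide that you mistake it for baseline. Imagine that you see 80 parts free and 20 bound, with another 10 hidden. You would report 20 percent, when the answer is 30 out of 110, or 27 percent. You have overlooked a third of the captured calcium.

Here is the whole procedure. Begin with carbon monoxide, which makes the hemoglobin diamagnetic. Give the cells about 4 millimoles of chelator ester per liter of cells, for 100 minutes at 37 degrees. Keep a time-zero portion, and run your two gels at whatever temperature the experiment calls for.

Next, get rid of the gelatin and wash with calcium-free saline. That removes escaped chelator, which intrudes at about 5.5 ppm, and external calcium, which would masquerade as uptake after lysis. Then freeze and thaw. Warming alone leaves the third peak indistinct, and lysis can double your signal-to-noise ratio.

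Now collect relaxed spectra at 37 degrees. Fit free, bound and protein-associated areas, which we call F, B and P. Don't let the software flatten P! Add a known amount of the chelator's potassium salt to calibrate the total per liter of cells. Multiply that total by (B + P)/(F + B + P), take away the time-zero value, divide by two hours and compare the gels. You now have net entry, excluding whatever was pumped out again.

Treat my one-third as a guide only, because the support is thin and the peak's identity is inferred. See whether your three areas add up to the load, whether admitting calcium with an ionophore raises P, and what disappears when you cool the same lysate.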